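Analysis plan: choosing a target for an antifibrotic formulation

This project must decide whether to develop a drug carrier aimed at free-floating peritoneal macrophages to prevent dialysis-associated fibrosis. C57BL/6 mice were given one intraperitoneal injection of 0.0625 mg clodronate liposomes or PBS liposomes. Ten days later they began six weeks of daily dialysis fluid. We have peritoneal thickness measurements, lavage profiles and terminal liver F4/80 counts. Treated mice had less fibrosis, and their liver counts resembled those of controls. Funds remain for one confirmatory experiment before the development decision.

The decision will rest chiefly on whether restoring cavity macrophages restores fibrosis. The existing comparison cannot identify the target, because liposomes drain into the blood and eliminate most Kupffer cells within a day. Omental macrophages may also be partly lost. Monocytes refill the liver, so terminal F4/80 counts can conceal the whole episode.

1. Each adult will receive 12.5 µl of 5 mg/ml stock brought to 250 µl with PBS. We retain this 0.0625 mg dose to minimise inflammation, while expecting hepatic depletion.

2. Separate treated and control animals will provide lavage, liver and omentum at 24 hours, at the first infusion and at termination. The earliest samples will capture losses before they are masked.

3. Kupffer cells will be defined as F4/80-high and CD11b-intermediate. Requiring TIM4 would discard the new arrivals, so we will report it as a positive fraction alongside absolute numbers. Control-level numbers with a depressed fraction will be scored as turnover.

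4. Omental macrophages will be divided by CD102 before TIM4 is compared, since TIM4 is normally concentrated in the CD102-positive subset.

5. Recruits can acquire TIM4 over an experiment this long, making turnover appear smaller than it is. Terminal origin will therefore be established by fate mapping.

6. On day 8, depleted mice will receive either vehicle or 100,000–200,000 purified congenic cavity macrophages. We will compare final peritoneal thickness between these arms and locate the donor cells, which can also colonise the omentum after depletion.

Development will proceed if transfer returns fibrosis toward the undepleted level and donor cells remain mainly in the cavity. Substantial omental settlement will leave both sites as candidates. Without rescue, we will attribute protection to depletion across tissues and defer the carrier.

Evidence for omental loss is indirect, and the functional consequences of Kupffer cell replacement are unsettled. Our own tissue samples will define the reach of our preparation.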